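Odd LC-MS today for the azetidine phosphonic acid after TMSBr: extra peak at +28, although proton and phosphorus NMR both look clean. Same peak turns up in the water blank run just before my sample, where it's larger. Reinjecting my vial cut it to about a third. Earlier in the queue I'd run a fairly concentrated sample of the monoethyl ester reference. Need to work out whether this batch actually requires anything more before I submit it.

This looks like carryover from my monoethyl ester reference, so the batch shouldn't need more TMSBr or purification. The monoester is +28, the peak was larger in the preceding blank, it fell on reinjection, and both NMR spectra are clean.

For a clean trace to submit, I'll check that the retention time matches the reference, wash the needle and flush the column, then run fresh blanks until the peak disappears. Phosphonates cling to steel, so a dilute ammonia needle wash may help if it lingers. Then I'll inject a fresh solution from a new vial.

Only a peak that holds steady after a clean blank would justify revisiting the batch. Otherwise I'll submit it, and run the reference dilute and last in future.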